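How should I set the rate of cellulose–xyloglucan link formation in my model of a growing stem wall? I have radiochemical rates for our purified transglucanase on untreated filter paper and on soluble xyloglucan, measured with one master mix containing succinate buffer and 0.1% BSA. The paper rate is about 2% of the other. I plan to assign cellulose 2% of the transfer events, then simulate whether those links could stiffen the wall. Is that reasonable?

Hold off on the simulation, because its answer may depend on your BSA concentration. At 0.1%, paper activity can be heavily and selectively reduced, apparently because fibres trap enzyme within reach of few chains. Neat kinetics will not reveal this. Establish the input first.

Begin by measuring both donors across 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, with a constant 20 µl of mix on each 20 mg of paper. If you can manage just one new condition, choose 3%. Paper rising alone implicates the surface, while both rising suggests that albumin is preserving the enzyme. This behaviour is not established across many enzymes, so find your own dose and gain.

Next, find out how much enzyme the paper keeps. For each BSA level, incubate enzyme on paper overnight, with high humidity and no acceptor. Soak it in buffer for about six hours and assay the eluate with xyloglucan. Calculate recovery as eluted activity divided by the activity of a parallel sample that never met paper. If recovery improves with BSA, adsorption is a reasonable explanation.

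Take your ratio at the least BSA that gives close to peak paper activity, and document it. Do not treat a value from the rising part of the curve as a preference.

Then repeat the titration with paper pretreated in 6 M NaOH, and report both forms. Untreated paper may be only about a tenth as effective. Match temperatures between donors and state your choice, since their optima can differ. Should you want an activator term in the model, test that factor with high BSA already present, because any protein might mimic activation by blocking fibres.

Finally, even the improved ratio is neither intrinsic specificity nor a fraction of events in a wall. Hemicellulose coatings can remove roughly half to four-fifths of cellulose activity. Simulate a range extending well below your new value, and constrain it by measuring products in actual walls.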